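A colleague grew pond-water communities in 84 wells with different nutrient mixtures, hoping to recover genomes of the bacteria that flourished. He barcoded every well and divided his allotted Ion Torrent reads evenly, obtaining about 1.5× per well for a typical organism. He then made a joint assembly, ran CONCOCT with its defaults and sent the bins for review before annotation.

These bins need a second look. With so few reads per well, pseudocounts and chance can blur the log coverages enough to split or mix genomes. Keep the wells separate, count reads per contig, and fit a multinomial mixture with MetaGen, which can profit from numerous sparse samples. If CONCOCT is required next time, put the same reads into 10–20 contrasting wells, each profiled individually. The evidence is not unanimous, so confirm the choice on a simulated plate of known genomes at this depth.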